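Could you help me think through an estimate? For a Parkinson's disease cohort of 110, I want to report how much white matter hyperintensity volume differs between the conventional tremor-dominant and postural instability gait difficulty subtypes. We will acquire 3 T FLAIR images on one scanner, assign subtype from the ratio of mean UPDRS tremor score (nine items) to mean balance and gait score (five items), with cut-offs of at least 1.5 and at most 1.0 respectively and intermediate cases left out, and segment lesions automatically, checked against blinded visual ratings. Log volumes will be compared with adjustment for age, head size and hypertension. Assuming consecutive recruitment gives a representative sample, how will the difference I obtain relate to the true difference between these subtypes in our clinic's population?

Consider what your patient goes through on the day. She takes her tablets, travels in, waits and is examined. Her tremor rises with anxiety and falls as levodopa takes effect, so her ratio can change within hours. However, some items come from her history, and she must cross the whole gap between 1.0 and 1.5 to swap groups. That can happen when both scores are low or her tremor responds strongly. Occasional swaps would modestly shrink the difference, while systematically rating on rather than off medication would define somewhat different groups. Fix and report the medication state.

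She then lies in the scanner, perhaps with her dose wearing off. Her lesions developed over years and remain unchanged, but movement could blur them. Since her tremor mainly affects her limbs and her head is padded, substantial bias is unlikely, and you can check image quality by subtype.

Had she scored in the intermediate range, she would have been excluded. That would matter if you were estimating a trend across all patients, but the conventional subtypes exclude her too, so it doesn't inflate your comparison.

Your result should therefore be an approximately unbiased estimate of the adjusted difference between these subtypes, as assessed in your clinic, with sampling error dominating. Exponentiate the coefficient and report a ratio of geometric mean volumes. As a rough guide, 45 patients per group and a residual standard deviation of one natural log unit would give a 95% interval spanning a factor of 1.5 either way.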